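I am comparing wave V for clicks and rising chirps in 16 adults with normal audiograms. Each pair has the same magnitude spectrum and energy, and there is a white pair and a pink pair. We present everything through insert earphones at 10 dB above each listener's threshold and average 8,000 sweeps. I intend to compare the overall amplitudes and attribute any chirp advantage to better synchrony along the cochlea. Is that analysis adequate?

Your sounds are only 10 dB above threshold, where excitation stays close to each frequency's own place. At high levels, low frequencies also drive the base, and chirps probably shrink its response by staggering the two drives, especially with pink spectra. Your low frequencies are too faint for that, so proceed as planned. Calculate 100 × (chirp − click)/click for each spectrum, bootstrap over listeners, and read a gain as improved synchrony. You need no additional masking series, and your data can decide which spectrum benefits more.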